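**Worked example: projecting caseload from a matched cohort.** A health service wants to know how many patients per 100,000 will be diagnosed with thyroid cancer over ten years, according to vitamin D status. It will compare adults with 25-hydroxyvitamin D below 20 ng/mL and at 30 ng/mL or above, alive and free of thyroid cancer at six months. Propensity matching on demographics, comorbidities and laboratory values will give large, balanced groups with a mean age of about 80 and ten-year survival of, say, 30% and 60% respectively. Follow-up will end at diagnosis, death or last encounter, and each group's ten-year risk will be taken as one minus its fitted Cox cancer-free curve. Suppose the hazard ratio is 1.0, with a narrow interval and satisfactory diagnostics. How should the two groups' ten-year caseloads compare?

The Cox hazard ratio responds to the rate of diagnosis among people still alive and under observation. A value of 1.0 therefore means equal diagnoses per person-year. Caseload also depends on how many years people live to be diagnosed. Censoring at death and taking one minus the cancer-free curve treats those who died as though they remained at risk, so it gives identical projections even when survival differs greatly. Neither baseline balance nor proportional-hazards diagnostics would reveal this.

The error would be negligible if deaths were rare, but here 70% and 40% die. Assuming roughly constant mortality, the annual death rates are about 0.12 and 0.05. Average time alive over ten years is then about 5.8 years in the deficient group and 7.8 in the sufficient group.

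At an illustrative rate of 20 diagnoses per 100,000 person-years, the planned method predicts about 200 cases per 100,000 in each group. The actual numbers would be roughly 116 and 157, so the projections are about 70% and 30% too high.

The deficient group should therefore have roughly a quarter fewer diagnoses, despite the identical hazard, with the exact gap depending on when deaths occur. This reflects earlier death and implies no protection against cancer. The service should estimate cumulative incidence with death as a competing event, using the Aalen–Johansen estimator or combined cause-specific models, and link to death records so that deaths are not mistaken for loss to follow-up.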